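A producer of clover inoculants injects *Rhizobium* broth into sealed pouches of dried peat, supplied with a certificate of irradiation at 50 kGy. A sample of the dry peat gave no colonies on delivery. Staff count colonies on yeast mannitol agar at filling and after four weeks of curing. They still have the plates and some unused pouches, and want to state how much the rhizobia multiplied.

**Question 1. Can every colony be credited to *Rhizobium*?**

It cannot yet. Resistant bacteria can survive high doses in dry material, escape an immediate test and multiply on dead biomass after wetting. This agar supports many species, so the total is only an upper bound. Whether this peat harbors survivors has to be tested.

**Question 2. What should staff do now?**

They should wet replicate unused pouches with sterile liquid, cure them identically and plate through week four, keeping plates at least a week and noting the detection limit. They should also identify each saved colony type by strain-specific PCR. Net doublings equal log2(fN/N0), where f is the confirmed fraction, N the final total and N0 the rhizobial count at filling, both per gram of dry peat.

**Question 3. How should the outcome affect production?**

Blank controls and confirmed colonies justify ordinary counting. Growth in the controls calls for autoclaving the peat in suitable final containers shortly before filling, then retesting. Correcting counts alone is insufficient, because competitors may also suppress the rhizobia.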